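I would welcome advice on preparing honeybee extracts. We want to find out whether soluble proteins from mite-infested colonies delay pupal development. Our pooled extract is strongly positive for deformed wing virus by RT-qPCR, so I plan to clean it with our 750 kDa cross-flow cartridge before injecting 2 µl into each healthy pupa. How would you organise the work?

Let infection in pupae determine the membrane. Even the much larger oyster virus OsHV-1 can cross 750 kDa fibres, and the twentieth that escapes can be about as deadly by injection as the whole inoculum. For that virus, 500 kDa appears adequate on sparse evidence, but yours may need something considerably tighter. Prepare permeates at 500, 300 and 100 kDa, and calculate copies per 2 µl injection. Compare survival and viral increase in pupae receiving each permeate, crude extract or buffer. Keep the largest cutoff that transmits no detectable infection.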